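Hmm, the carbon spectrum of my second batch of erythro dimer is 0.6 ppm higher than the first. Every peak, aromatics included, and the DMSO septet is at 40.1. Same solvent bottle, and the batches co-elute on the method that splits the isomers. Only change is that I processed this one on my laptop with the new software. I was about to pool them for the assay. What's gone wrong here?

Nothing is wrong with your compound. The spectrum is just referenced differently. The DMSO-d6 septet should be centered at 39.52 ppm, so at 40.1 it is high by the same 0.6 ppm as everything else. A different isomer would change individual signals by different amounts and leave the solvent where it was. The new software probably kept the spectrometer's default scale, whereas your first spectrum was calibrated to the solvent.

Open the referencing tool, zoom in on the septet and set its central, tallest line to 39.52 ppm, or to the exact value you used for batch one. Regenerate any peak lists you exported, then overlay the spectra. They should agree within about 0.1 ppm, including the side-chain carbons that distinguish erythro from threo. If you processed the proton spectrum on the laptop too, check that residual DMSO is at 2.50 ppm.

With that overlay and the co-elution you already have, go ahead and pool the batches, assuming each meets your usual assay purity. Save solvent referencing in the laptop's processing template so that the next spectrum comes out on the same scale.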